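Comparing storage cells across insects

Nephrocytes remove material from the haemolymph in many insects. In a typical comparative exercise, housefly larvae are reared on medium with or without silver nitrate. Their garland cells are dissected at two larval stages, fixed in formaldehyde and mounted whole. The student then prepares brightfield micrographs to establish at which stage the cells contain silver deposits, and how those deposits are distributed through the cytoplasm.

A cell that looks clear may still hold silver. In fixed Drosophila garland cells, inclusions can be pale yellow until ultraviolet light turns them permanently brown, probably by forming metallic silver. Direct photography can therefore understate storage, and protecting slides from UV preserves the poor contrast.

The evidence is qualitative and comes from Drosophila, so test the housefly material first. Photograph a spare silver-fed specimen, then illuminate it with a mercury lamp through the DAPI cube, photographing again at totals of 5, 10, 20 and 40 seconds. Choose the shortest exposure beyond which nothing darkens further. About 10 seconds serves in Drosophila with a 100 W lamp. Deposits that start out dark will gain little.

If the granules respond, give that dose to every cluster at both stages before photography. Locate cells in brightfield, hold the objective, attenuation and field diaphragm constant, and avoid exposing neighbours twice. Record several focal planes at fixed camera settings and merge them. Larvae reared without silver receive identical illumination and should lack brown granules.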